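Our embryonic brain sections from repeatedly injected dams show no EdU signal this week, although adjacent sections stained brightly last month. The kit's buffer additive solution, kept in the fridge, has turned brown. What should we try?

Replace the buffer additive. It is the reducing agent that keeps copper active for the click reaction, and brown means it has oxidized. Use a fresh vial, or make 100 mM sodium ascorbate in water that day and use it at a tenth of the reaction volume. Add it last and apply the cocktail within 15 minutes.

Test it on a spare section from last month's bright brain before doing the batch. If that stays blank, try fresh dye azide and copper solution, and check the imaging settings on an old positive slide. The injections are fine, since adjacent sections stained.

You can usually wash this week's blank sections and repeat the reaction. Store the new kit additive in single-use aliquots at −20 °C, and discard any that discolor.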